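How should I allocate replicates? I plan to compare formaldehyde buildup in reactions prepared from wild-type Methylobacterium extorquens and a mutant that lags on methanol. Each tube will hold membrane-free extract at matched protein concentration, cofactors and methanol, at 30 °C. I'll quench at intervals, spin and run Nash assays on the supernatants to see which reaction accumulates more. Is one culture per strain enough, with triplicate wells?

Best answer: Before counting replicates, consider that you're letting a supernatant speak for a whole sample. That can mislead when a barrier divides the sample, since the outside level then depends on how readily material crosses it. An intact lagging mutant can release several times more formaldehyde than wild type while holding a normal amount inside.

Your extracts, however, have no membranes. Each tube holds a single pool of free formaldehyde, and the supernatant samples it, so go ahead with Nash.

Put your effort into independent preparations, because triplicate wells only capture assay error. Grow at least three cultures per strain, make an extract from each, and run both strains together against fresh standards. Average the wells and treat each extract as one replicate.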